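What does a repeatable result leave untested? In fluorescence assays of fusion between two vesicle populations, a signal can be strong in every replicate, yet weak when the populations exchange labels. Dye may possibly be moving between membranes without any fusion.

Likewise, tests for slight gene flow can agree across several trios of species, then reverse when more species are added, perhaps because population sizes are poorly estimated. In both cases, repetition preserves a choice on which the answer depends.

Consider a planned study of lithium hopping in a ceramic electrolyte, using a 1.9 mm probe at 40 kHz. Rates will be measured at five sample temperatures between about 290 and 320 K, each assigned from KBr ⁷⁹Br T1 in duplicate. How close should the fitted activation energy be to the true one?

The choice preserved here, like the labelling or the species set, is the thermometer. The barrier could therefore miss by more than its fitted error.

In a 1.3 mm probe near room temperature, KBr's T1 and shift can disagree by around 10 K. T1 can also stretch a span by half while reproducing the set-point change, making a barrier roughly a third too low. This is unexplained, and laboratories report mixed results, so for the larger rotor it is only a possibility.

To find out, measure both KBr observables and sealed neat methanol at three or more set points, under working spinning and gas conditions. Compare offsets and spans separately. Fit the barrier on methanol's scale if a second thermometer supports its span within 1–2 K.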